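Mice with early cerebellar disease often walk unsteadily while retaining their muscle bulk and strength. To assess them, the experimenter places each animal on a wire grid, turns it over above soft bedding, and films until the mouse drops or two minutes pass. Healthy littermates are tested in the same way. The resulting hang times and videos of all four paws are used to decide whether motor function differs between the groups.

It is tempting to mark an error whenever the hindpaws leave the wire, but this can make healthy mice appear impaired. They climb about and sometimes hang by their forelimbs, probably because they can spare the support. Ataxic mice stay attached and pause. Both may hang equally long.

An observer blind to genotype should proceed as follows.

1. Count occasions when the hindpaws let go while the forepaws hold. Provisionally read more as better, and exclude them from error totals.
2. Count and time motionless episodes, reading more as worse. Pauses often last under 3 s, so try a 1 s minimum, settled on coded pilot videos.
3. Tally missed grasps, grip loss causing falls, and forelimb releases separately, assuming no direction for the last.
4. Record latency and the number reaching the cutoff. If hang times differ, divide scores by time hanging.

The evidence for this interpretation is narrow, so check it against beam walking with Spearman correlations within each genotype. Releases that accompany missteps, early falls or marked weakness may really be failures.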